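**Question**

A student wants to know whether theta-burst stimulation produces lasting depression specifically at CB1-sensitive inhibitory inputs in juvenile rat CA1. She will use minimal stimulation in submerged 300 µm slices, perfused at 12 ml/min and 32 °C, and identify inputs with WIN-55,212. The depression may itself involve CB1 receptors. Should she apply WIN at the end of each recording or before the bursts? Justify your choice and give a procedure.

**Model answer**

Two manipulations share one preparation, and either might alter the response to the other. It is customary to put a lipophilic drug last, since it tends to persist. But persistence can depend on exposure, probably through the amount that collects in tissue, and a yes-or-no test needs less exposure than a measurement of maximal effect.

Here, going last has a cost. An input depressed by the bursts might respond weakly to WIN and be labelled insensitive, hiding the very association being sought. Going first with the customary ten minutes would also fail, because suppression would continue into the experiment. Reversing it with an antagonist would block receptors that the plasticity may need.

She should apply WIN first, as a short, submaximal pulse. After a five-minute baseline, she gives 1 µM for two minutes and compares the averaged responses, failures included, with baseline windows of equal length. Sensitive inputs lose about 40% on average and can recover with some five minutes of ordinary washing. Restored amplitude doesn't guarantee unaltered plasticity, so she should also run controls without WIN. In each screened recording, she delivers the bursts only after the amplitude has settled back within its original range.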